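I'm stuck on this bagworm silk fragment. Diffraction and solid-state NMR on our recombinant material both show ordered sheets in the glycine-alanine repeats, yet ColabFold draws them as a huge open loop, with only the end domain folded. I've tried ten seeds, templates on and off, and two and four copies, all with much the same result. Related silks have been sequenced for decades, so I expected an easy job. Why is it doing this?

Most likely your repeats are almost unaligned. ColabFold's default MMseqs2 search can miss them even when similar sequences are plentiful, probably because it suppresses compositionally biased matches. Seeds, templates and extra copies won't fix that. Trust your diffraction and NMR. The open loop, presumably with low pLDDT, is how it draws a region it cannot place.

- Check the coverage plot. If hits pile up only over the end domain, search the unmasked fragment (under about 1,000 residues) with Jackhmmer against UniRef90, small BFD and MGnify. Merge the hits, starting at 50% minimum coverage and 20% minimum identity, and lower the coverage if you lose end domain homologues. Confirm the repeats gained depth, then predict five models from that alignment with eight ensemble passes and Amber relaxation.
- A recurring fold is worth testing against your data even at pLDDT near 50, but remains a hypothesis. The hits may share only composition, and AlphaFold2 can invent solenoids.
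- The sheets may instead depend on many chains stacking during spinning or processing. Two or four copies don't supply that environment, and near-identical repeats offer many equivalent registers.

If no fold fits, keep the end domain prediction if it is confident, and build the repeats from your data. Start from published silk II or polyalanine antiparallel sheet coordinates, whichever better matches your spacings, and thread in your repeat. Expect about 4.7 Å between strands and 7 Å per two residues along the chain, and take the sheet separation from your diffraction.

Build several registers and stacking arrangements, relax each with restrained molecular dynamics, and compare calculated diffraction and alanine chemical shifts with your measurements. Six to twelve copies of a short repeat peptide in AlphaFold 3 may suggest starting models, but test them the same way. If several fit equally well, NMR distance measurements on selectively labelled material are the best way to separate them.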